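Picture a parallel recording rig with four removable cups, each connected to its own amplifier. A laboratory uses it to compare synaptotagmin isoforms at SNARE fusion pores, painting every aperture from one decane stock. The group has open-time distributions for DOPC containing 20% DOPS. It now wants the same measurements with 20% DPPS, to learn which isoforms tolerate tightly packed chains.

All four cups would share one problem, because decane dissolves DPPS too poorly to deliver it reliably. Retreating to DOPS abandons the packing question. So suspend the lipids in water at 30 mM, and give each aperture 5 µL premixed with 1 µL of t-SNARE liposomes. Vacuum-dry for an hour. Fill each cup with buffer, press its top to unblock the hole, fill the outer chamber and reseal by brushing on pure decane. Rinse before adding nanodiscs, and remake your controls likewise. Sealing does not establish composition, so verify that synaptotagmin-1 responds to calcium in DOPS but not DPPS.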